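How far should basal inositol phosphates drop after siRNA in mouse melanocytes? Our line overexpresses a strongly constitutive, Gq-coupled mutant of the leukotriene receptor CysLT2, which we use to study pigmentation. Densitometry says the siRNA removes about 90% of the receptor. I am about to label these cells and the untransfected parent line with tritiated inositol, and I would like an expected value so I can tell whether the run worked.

Most people would multiply the starting signal by the fraction of protein left and expect 10%. That assumes every receptor adds equally, whereas a highly active receptor can push the pathway near its limit at low abundance, with no ligand present. Your run could work perfectly and show only a modest drop.

For US28, another strongly constitutive Gq-coupled receptor, a sensible planning figure is half the signal after a tenfold cut. Borrow that only as a first guess, since your mutant may behave more proportionally.

To find out, titrate the siRNA and measure protein and signal in matched wells, using diluted lysates to calibrate the blot. Divide inositol phosphate counts by total incorporated label, then calculate (knockdown − background)/(control siRNA − background). Your parent line supplies the background, provided it lacks the receptor. Plot the result against the protein fraction and read your expected value from that curve.

Even a dose that erases the band may leave substantial activity. If the pigmentation work needs none, use a knockout.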